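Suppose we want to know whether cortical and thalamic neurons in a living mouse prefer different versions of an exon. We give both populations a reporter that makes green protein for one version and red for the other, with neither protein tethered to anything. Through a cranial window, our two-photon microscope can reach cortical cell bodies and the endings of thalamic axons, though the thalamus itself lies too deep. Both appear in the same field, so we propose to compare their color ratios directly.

Sharing a field feels like a perfect control, but look at what we are comparing. Every cortical value comes from a cell body, and every thalamic value comes from a terminal.

Can that matter for a soluble protein? It does in the motor neurons of fly larvae. With reporters for mutually exclusive exons of cacophony, the same exon wins at both ends of the cell, but it wins by more at the terminal. We should not assume that mouse neurons do this, and our design gives us no protection if they do. We could announce a splicing difference between two populations that splice identically.

So compare like with like. We can measure the boutons of cortical axons against thalamic boutons, or cut slices and measure cell bodies in both regions. To justify mixing sites, we would take a few mice, image both compartments of each identified neuron type at the same unsaturated settings, and require agreement finer than the effect we seek.

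Since we want living animals, we will label the populations in separate mice and compare boutons with boutons at the same depth.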